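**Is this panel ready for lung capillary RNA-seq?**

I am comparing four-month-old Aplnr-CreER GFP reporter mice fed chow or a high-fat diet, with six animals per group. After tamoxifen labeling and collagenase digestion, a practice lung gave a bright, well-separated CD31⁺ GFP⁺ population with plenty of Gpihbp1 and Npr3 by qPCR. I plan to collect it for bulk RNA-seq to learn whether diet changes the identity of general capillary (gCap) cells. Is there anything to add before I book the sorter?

**Best answer**

Yes, add and validate gates against arterial and venous cells. Your current population is gCap-enriched, but around 4% of the cells this driver labels sit in arteries and veins, including large ones. That is only a rough guide, since imaging may miss the smallest vessels and sort purity has not been measured. If diet changes how many of these cells you recover, it could look like a change in gCap identity.

Your qPCR cannot exclude them, because labeled venules express both genes. Removing CAR4⁺ aerocytes or ACKR1⁺ or P-selectin⁺ venous cells would help little, as those are mostly unlabeled already.

1. Define a parent gate of live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells.
2. Reject cells that stain for CD157, the product of the venous gene Bst1.
3. Keep Kit (CD117)-high cells to reduce arteriolar and remaining venular carryover. Both antibodies are candidates, and Kit may be graded along the vessel.
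4. Place the boundaries with fluorescence-minus-one controls. In a pilot from each diet, collect the parent, the CD157⁻ Kit-high cells and the rejected fractions.
5. Measure venous Slc6a2, Bst1 and Amigo2, arterial Gja5, and gCap Aplnr and Kit. Slc6a2 is particularly helpful in young mice because it covers the venous subsets.
6. Tighten the gates until contaminant transcripts level off or yield becomes limiting.

**The deciding evidence is the loss of arterial and venous markers you did not sort on.** Lower Bst1 is expected from the gate itself, and rerunning the tube only shows that cells fall where you selected them. A single-cell pilot, if affordable, lets you count the remaining contaminants.

Inspect the rejected cells too, since gCap cells activated by injury can lose Kit while keeping GFP. If separation fails, call your samples gCap-enriched Aplnr-lineage endothelium, or sequence single cells and pick out gCap cells computationally.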